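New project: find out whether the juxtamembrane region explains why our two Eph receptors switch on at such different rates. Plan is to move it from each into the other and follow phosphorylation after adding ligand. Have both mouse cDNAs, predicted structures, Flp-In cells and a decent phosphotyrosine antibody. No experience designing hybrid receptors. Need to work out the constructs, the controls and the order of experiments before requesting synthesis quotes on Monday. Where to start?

Start by defining the swap boundaries from an alignment and your predicted structures. I'd exchange everything from just after the transmembrane helix's basic anchor to a conserved position at the kinase domain's start, including both regulatory tyrosines. Join at shared residues outside helices. If the anchors differ in length, cut after each receptor's whole run of arginines and lysines, even if the hybrid's length changes. Otherwise you may alter the anchor's charge too, which could confound the comparison.

Request quotes for:

- Both parents and both reciprocal swaps.
- A kinase-dead version of each parent, to reveal phosphorylation by endogenous kinases.
- Optional half swaps, exchanging only the portion before the tyrosine motif, in case full swaps disrupt its inhibitory contacts with the kinase.

Use one Flp-In vector and the same tag after each signal peptide, allowing surface staining while leaving the PDZ-binding tail free.

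Then work in this order:

- Confirm that the tagged parents still differ in stable lines.
- Check the swaps for comparable surface expression and low basal phosphorylation.
- Serum-starve, add about 1 µg/ml preclustered ephrin-Fc, and sample at 0, 2, 5, 10, 20 and 60 minutes, with clustered Fc as the control. Check that this dose saturates both receptors.
- Lyse with vanadate, immunoprecipitate the tag, and blot for phosphotyrosine and total receptor.

Compare times to half-maximal signal across three experiments, since swapping can change the number of phosphosites. Rates that follow the segment both ways support your idea. If they stay with the parent, try the ectodomains next.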